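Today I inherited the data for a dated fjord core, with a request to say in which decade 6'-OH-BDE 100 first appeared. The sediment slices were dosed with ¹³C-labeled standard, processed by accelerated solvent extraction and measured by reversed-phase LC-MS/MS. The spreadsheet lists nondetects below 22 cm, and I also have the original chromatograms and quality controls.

I cannot date anything until I revisit those nondetects. Extraction promotes conversion of both analyte and label into an unidentified OH-pentaBDE eluting slightly earlier, so deep slices might show only that product. I will locate both peaks from each injection's labeled trace, requiring native coelution and the confirmation transition. Then I will recalculate standards, blanks and slices as (native parent + product)/(labeled parent + product). Equal response is unverified, so I will report spike recoveries and say if my earliest detection depends solely on product.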